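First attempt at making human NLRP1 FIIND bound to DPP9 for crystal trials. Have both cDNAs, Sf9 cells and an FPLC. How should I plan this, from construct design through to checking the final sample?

I'd co-express FIIND, DPP9 and a separate UPA domain in Sf9 cells and purify through a tag on the FIIND. The stable complex needs one complete FIIND plus a second, free UPA whose N terminus enters the DPP9 active site. Autocleavage supplies too little, because ZU5 and UPA stay together. This may not hold in every system, so check with a parallel prep lacking the extra UPA.

1. Start with NLRP1 residues 1064 to 1376, plus two or three boundary variants, behind a cleavable N-terminal GST tag. Use M1184V to limit oligomers, and keep Ser1213 intact, as cleavage occurs just before it. For free UPA, fuse SUMO directly to Ser1213, so that cellular proteases expose the native N terminus. Use the short, 863-residue DPP9 isoform, untagged for co-expression and His-tagged for making it alone.

2. Make three separate viruses and amplify to P2. Test FIIND to DPP9 virus ratios of 1:1, 2:1 and 3:1 in 50 ml cultures, with SUMO-UPA throughout, judging yield by pulldown.

3. Infect 2 to 4 litres at 2 million cells/ml and harvest after 48 to 72 hours at 27 °C, at around 80% viability.

4. Lyse in 25 mM HEPES pH 7.5, 150 mM NaCl and 1 mM TCEP. Omit AEBSF, PMSF and DPP9 inhibitors, since Val-boroPro in particular displaces the UPA. Capture on glutathione resin, wash briefly and cleave overnight at 4 °C.

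5. Run a Superose 6 or Superdex 200 column, loading concentrated to limit dissociation. Pool narrowly, using a gel to choose fractions and avoiding oligomers.

6. Look for DPP9 near 98 kDa and ZU5 and UPA fragments at roughly 15 to 20 kDa, often with some uncleaved FIIND. Confirm them by intact mass. FIIND alone also co-purifies with DPP9, so check assembly by SEC-MALS at 0.5 to 1 mg/ml, fitting overlapping peaks separately. Bare DPP9 dimer is about 196 kDa. Expect a leading peak around 250 to 265 kDa, consistent with one FIIND and one UPA per dimer.

7. Screen fresh material at 5 to 10 mg/ml, at 4 and 20 °C. Run washed crystals on a gel, because DPP9 can crystallise alone.

If occupancy is poor, check SUMO-UPA expression and processing first, then add separately purified FIIND in two- to threefold excess before the column. The complex suits cryo-EM, so save some sample for grids, and switch if good material won't crystallise.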